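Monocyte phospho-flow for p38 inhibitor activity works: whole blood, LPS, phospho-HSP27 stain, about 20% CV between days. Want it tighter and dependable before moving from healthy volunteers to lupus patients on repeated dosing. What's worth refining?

A 20% between-day CV is already respectable for whole-blood phospho-flow. I would keep the assay and refine timing and temperature first, aiming for 10 to 15%.

Fix the interval from draw to stimulation, ideally under an hour, and use one anticoagulant, usually sodium heparin. Prewarm blood for 10 minutes at 37 °C and stagger additions so every tube gets identical stimulation. Use single-use aliquots of one LPS lot at a plateau concentration, often 100 ng/mL, and a time on the response plateau, usually 15 to 30 minutes. Stop directly with warm lyse/fix buffer. Avoid washing or appreciably diluting blood beforehand, because that can relieve reversible inhibition.

At every visit, run duplicate unstimulated, LPS and LPS plus saturating inhibitor tubes. The difference in median fluorescence between the last two gives the remaining p38-dependent signal, which you can express against that patient's pretreatment value. Collect two baselines, then trough and expected peak samples with matched drug concentrations. Later predose samples contain drug, so they cannot serve as new baselines.

For the staining, reserve one antibody lot, standardise permeabilisation, and set the cytometer to bead targets. Include frozen aliquots of fixed, stimulated control cells in every run. If those vary as much as fresh samples, work on staining and acquisition. If they are steady, look to blood handling or biology. Once you have verified storage stability, stain each patient's visits together.

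Before the trial, pilot five or so lupus patients with an ex vivo inhibitor curve. Steroids and disease activity can alter LPS responses, so record both and keep sampling consistent relative to steroid doses. Counts may be low, so allow enough blood for at least 2,000 monocytes per tube, and add CD66b alongside CD14 to exclude granulocytes, checking that both clones tolerate your protocol. Set a minimum acceptable baseline response now, since weak responders give unstable inhibition percentages. If many fall short, try anisomycin, which bypasses TLR4.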